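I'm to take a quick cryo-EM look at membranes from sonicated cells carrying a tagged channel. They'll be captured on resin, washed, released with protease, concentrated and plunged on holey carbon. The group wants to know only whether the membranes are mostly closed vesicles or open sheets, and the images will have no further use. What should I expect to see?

This sample reaches the grid with whatever smaller material accompanies it off the resin. Such material can add a general haze, which matters when the signal sought is barely above the noise. That is probably why affinity-only vesicles can stall a channel reconstruction, and why size exclusion helps there.

I may well get the haze too. But I'm tracing whole bilayers, which stand out far more strongly than the protein detail needed for alignment, and soluble background can't turn a closed outline into an open one. Sonicated membranes generally reseal, so I expect mostly rounded vesicles, perhaps on a grainy field.

I'll freeze the concentrated eluate as planned, image with generous defocus across several grid squares, and count the closed and open profiles.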